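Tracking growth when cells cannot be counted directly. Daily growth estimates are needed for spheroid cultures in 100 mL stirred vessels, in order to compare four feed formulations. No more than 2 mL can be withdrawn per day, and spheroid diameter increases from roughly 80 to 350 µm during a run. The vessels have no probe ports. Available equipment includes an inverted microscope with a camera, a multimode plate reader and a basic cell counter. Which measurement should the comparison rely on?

I would rely on total DNA per mL of culture, measured in lysed spheroids with a fluorescent assay such as PicoGreen. DNA tracks cell number without requiring dissociation and is relatively insensitive to metabolism. Glucose use, ATP and resazurin can all change with the feed itself, which would bias your comparison.

Each day before feeding, take two separate 0.75 mL samples at a fixed depth with the stirrer running, using a wide-bore tip. Photograph them in a low-attachment plate, then pellet gently, wash once with PBS and freeze the pellets. Save the supernatant for glucose and lactate. Large spheroids settle quickly, so sampling will probably be your main error. Even 100 spheroids per sample gives about 10% counting noise, so lyse each sample whole before subdividing it.

Digest the pellets together with proteinase K at about 56°C until nothing visible remains, overnight if necessary. Dilute in TE into the assay's range and read at about 480 nm excitation and 520 nm emission. Match the lysis buffer in the standards, since detergents, particularly SDS, interfere. Counted pellets of your single-cell inoculum will convert DNA into approximate cell numbers. Before the real comparison, confirm dilution linearity and spike recovery using your largest spheroids.

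DNA also includes dead cells trapped in spheroids, so check viability midway and at harvest, when you can also attempt a dissociated count. Run at least three independent vessels per feed, with all four feeds in each round, and compare growth curves using the vessel as the replicate.

If you need same-day estimates, use the images to sum individual spheroid volumes per mL. This is also the best fallback if lysis proves unreliable, although cavities and differences in cell size can distort it. Diameter alone is misleading because fusion enlarges spheroids without adding cells.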